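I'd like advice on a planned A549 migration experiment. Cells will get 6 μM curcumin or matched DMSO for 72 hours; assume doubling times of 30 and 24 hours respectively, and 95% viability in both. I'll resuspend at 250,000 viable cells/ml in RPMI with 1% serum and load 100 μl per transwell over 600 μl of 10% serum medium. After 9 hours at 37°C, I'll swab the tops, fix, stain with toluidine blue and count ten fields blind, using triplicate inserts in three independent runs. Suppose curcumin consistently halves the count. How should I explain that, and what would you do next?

Let's put 25,000 viable cells on each membrane. Because we recount after treatment, the growth difference over the preceding 72 hours has already been removed.

Could division during the assay explain the result? In nine hours, controls multiply by 2^(9/24), about 1.30, and treated cells by 2^(9/30), about 1.23. The ratio is 0.95, so we'd get only a 5% deficit, probably less in low serum. Even complete arrest of the treated cells would give just 23%. With viability equal at 95%, neither growth nor death plausibly accounts for a halving.

We might also wonder about attachment, since cells must stick before crossing. Nothing here suggests a twofold attachment defect, and a smaller one would be part of how migration is impaired.

We should therefore read this as curcumin pretreatment reducing A549 migration toward serum by about half, or roughly 47% after allowing for growth. Next, we'd run a dose response and use time-lapse tracking with a short adhesion assay to distinguish effects on speed, direction and attachment. Matrigel-coated inserts would then show whether the effect extends to invasion.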